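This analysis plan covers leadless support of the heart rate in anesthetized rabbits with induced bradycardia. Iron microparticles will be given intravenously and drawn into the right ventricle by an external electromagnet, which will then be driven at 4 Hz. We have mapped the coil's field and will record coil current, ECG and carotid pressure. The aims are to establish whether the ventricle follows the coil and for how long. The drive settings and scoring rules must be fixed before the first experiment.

The primary assessment should use brief pulses with the field completely off for the rest of the cycle, here 40 ms on and 210 ms off. We will not add a holding current or shorten the gap to conserve particles. Either measure retains them while nearly abolishing capture, apparently because they must loosen before they can strike the wall again. Some washout is therefore accepted, and neither static force nor peak-to-baseline ratio will count as evidence of adequate stimulation.

1. Collection will take place under steady current, during injection and for 30–60 seconds afterward, because injecting during pulsing gives unreliable capture. The initial target will be about 0.2 T and 42 T/m at the ventricle, borrowed from settings for rats.
2. Pacing will begin with square pulses at twice the collection current. Ramps and sine waves will be avoided. Any slower rate will keep pulses at 30–60 ms and extend the pause.
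3. A run will be valid only if measured current returns to zero between pulses. A low-coercivity core will limit residual field. Edge time, estimated as inductance × current change / driver voltage, should be about 20 ms or less.
4. Capture will be scored from pressure beats synchronized to the coil, since pulses distort the ECG. We will report beat count and duration for each animal, and note any stop for coil heating. Capture may last only seconds, though larger hearts may sustain it longer.
5. If any waveform never captures, we will apply verified brief, zero-baseline pulses without another injection. Recovery will show that particles were present and the waveform was responsible.
6. Fading capture will be provisionally attributed to washout. We will check this in unwashed cryosections from hearts frozen before or after pacing, with a magnet in place.

The evidence behind these settings is limited, the impact mechanism is inferred, and the effects of very small holding currents or intermediate pauses are unknown. Suitability for rabbits will be judged from the pressure records.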